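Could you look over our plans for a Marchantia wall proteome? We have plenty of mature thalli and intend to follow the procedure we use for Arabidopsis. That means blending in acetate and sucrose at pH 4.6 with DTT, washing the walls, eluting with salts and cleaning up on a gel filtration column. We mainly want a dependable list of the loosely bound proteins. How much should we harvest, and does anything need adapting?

Allow 35–40 g per preparation, but change the blending buffer before you harvest. Mature Marchantia can go dark brown in acid even with DTT present. Phenolics oxidize and can couple to your proteins, and your column will not take the color out. Measuring total phenolics would not help you predict this, as plants that extract well have comparable amounts.

Start from 5 mM sodium acetate, 0.4 M sucrose and 1% PVPP. Just before the thalli go in, add 10 mM TCEP, a reductant that remains effective at low pH, together with 20 mM DTT and protease inhibitors. TCEP hydrochloride will pull the pH down, so titrate back to 4.6. Then blend cold and carry on with your washes and elutions.

Run one preparation from your oldest plants before committing the rest. Some tan color is normal because the phenolics are still there, but replicate gel lanes should show matching, well-defined bands. Keep both reductants, as TCEP alone is unproven. The known benefit is much less browning, and I cannot promise a longer protein list.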